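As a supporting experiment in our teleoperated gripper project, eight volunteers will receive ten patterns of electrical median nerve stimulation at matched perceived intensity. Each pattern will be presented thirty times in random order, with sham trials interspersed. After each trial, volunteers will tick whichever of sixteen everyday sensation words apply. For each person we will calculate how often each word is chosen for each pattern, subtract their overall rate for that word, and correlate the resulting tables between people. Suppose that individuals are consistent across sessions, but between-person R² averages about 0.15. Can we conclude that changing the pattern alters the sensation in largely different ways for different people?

An R² of 0.15 corresponds to a correlation of roughly 0.4, so I have modest agreement to explain. Could noise account for the shortfall? With thirty presentations, each proportion has a standard error of at most about 0.09. That would matter if the pattern effects were tiny, but consistency across sessions largely answers it, provided that it holds for the subtracted tables. Random order, matched intensity and shams also make drift, strength and guessing unlikely explanations.

When I compare two volunteers, though, I change both the nerve being stimulated and the person choosing the words. Electrical sensations are unfamiliar, and everyday labels have no agreed mapping onto them. Suppose a pattern produces exactly the same change in two people, but one calls it buzzing and the other vibrating. Their increases land in different columns, and the tables correlate poorly. Both could repeat their choices perfectly in every session.

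Does subtracting each word's overall rate fix that? It removes a general fondness for ticking buzzing, but it cannot move a pattern-specific increase into the vibrating column. Stable differences in vocabulary and stable differences in sensation therefore predict the same result. Real differences are plausible, since electrode position and anatomy affect which fibres are recruited, but this statistic cannot isolate them.

I can get closer with the existing data. For each person, I would calculate the distances between word profiles for all 45 pairs of patterns, then compare those distances between people, using agreement across sessions as the ceiling. This asks whether people find the same patterns alike, whichever labels they use. High agreement would point to shared structure described differently, while low agreement would strengthen the case for individual sensations.

As it stands, the risk of mistaking vocabulary for perception is too large for that conclusion. I would report reproducible individual differences in word choice and run the distance comparison before claiming more.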